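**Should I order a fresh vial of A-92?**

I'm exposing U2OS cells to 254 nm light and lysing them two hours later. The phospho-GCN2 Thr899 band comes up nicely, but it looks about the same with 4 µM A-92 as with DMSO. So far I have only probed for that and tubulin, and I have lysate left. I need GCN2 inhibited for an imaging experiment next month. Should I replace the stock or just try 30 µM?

**Best answer**

First probe your leftover lysate for phospho-eIF2α (Ser51) and total eIF2α, because the drug may already be working. A-92 can stop GCN2 from phosphorylating eIF2α while barely changing its autophosphorylation. Going up until Thr899 fades can take you to doses that raise phospho-eIF2α on their own.

Then run DMSO and 1.25, 2.5, 5, 10 and 20 µM, each with and without UV, using the timing planned for imaging. For every lane, let R be phospho-eIF2α over total eIF2α, and calculate:

Fraction remaining = (R for UV plus drug − R for DMSO alone) / (R for UV plus DMSO − R for DMSO alone).

Take the lowest dose that gives roughly zero and whose drug-only lane is no higher than DMSO alone. Keep it even if Thr899 is still dark. A rebound in phospho-eIF2α at higher doses probably means you have overshot.

Not every lab sees the same pattern, so confirm that GCN2 siRNA gives similar suppression and a similar phenotype in your cells.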